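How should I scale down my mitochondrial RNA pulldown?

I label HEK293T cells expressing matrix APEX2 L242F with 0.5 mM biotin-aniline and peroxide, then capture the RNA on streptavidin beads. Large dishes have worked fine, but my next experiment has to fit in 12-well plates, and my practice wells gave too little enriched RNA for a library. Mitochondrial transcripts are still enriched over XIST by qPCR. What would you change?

RNA tagging by APEX2 is limited by probe at 0.5 mM, a concentration borrowed from proteomics. Go to 5 mM biotin-aniline for half an hour at 37°C, add 1 mM peroxide, and quench 10 seconds later. You should collect more RNA with similar specificity, and the preincubation costs little viability. Don't substitute 5 mM biotin-phenol, however good its protein blot looks, because it captures considerably more stray RNA. Your gain may vary, so run both aniline doses side by side and switch if mitochondrial recovery increases while enrichment over XIST persists.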